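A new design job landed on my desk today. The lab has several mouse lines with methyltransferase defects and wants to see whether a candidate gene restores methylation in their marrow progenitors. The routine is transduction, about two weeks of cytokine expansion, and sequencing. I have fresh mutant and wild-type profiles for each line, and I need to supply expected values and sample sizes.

I should sort the lines by whether any functional DNMT3A remains. Dnmt3b-null cells have it, and so do R878H heterozygotes, so I expect their empty-vector cultures to creep towards wild type. Culture probably keeps the enzyme high enough to repair some of the loss. Dnmt3a-null controls should stay about where they began.

That means I can't simply copy the fresh mutant means into my control column. I'd promise too large an effect and order too few mice.

For each line, I'll fix the regions from the fresh profiles, with mutant mean M and wild-type mean W, then forecast C = M + f(W − M). Here f is the portion recovered through culture alone. Little has been measured, so I want a full-duration empty-vector pilot in our medium. Meanwhile I'll guess 0.25 to 0.5 wherever DNMT3A survives and size for 0.5.

That leaves W − C, half the original gap, as my likely ceiling and needs around four times the samples at equal variance. Once real controls exist, I'll credit the gene only with (treated − C)/(W − C).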